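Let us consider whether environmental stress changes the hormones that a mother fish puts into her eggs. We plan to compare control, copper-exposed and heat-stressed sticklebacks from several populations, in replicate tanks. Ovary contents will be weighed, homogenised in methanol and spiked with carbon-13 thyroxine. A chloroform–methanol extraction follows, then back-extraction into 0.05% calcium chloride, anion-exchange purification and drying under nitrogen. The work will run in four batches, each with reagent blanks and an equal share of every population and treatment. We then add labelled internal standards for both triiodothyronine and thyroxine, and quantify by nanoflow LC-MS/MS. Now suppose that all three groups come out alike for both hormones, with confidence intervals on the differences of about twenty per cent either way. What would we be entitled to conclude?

The two sets of standards do different jobs. Carbon-13 thyroxine goes in before extraction and is lost along with the natural hormone, so it tells us the recovery in each sample. The standards added at the end correct for variation in injection and ionisation. Triiodothyronine has no recovery tracer of its own, so its absolute concentration is somewhat less certain, although it behaves much like thyroxine during extraction.

With so many steps, we might wonder whether recovery varied between batches and buried a treatment effect. To bias the comparison, however, the losses would have to fall unevenly on the treatments, and every batch contains an equal share of each. A poor batch lowers all three groups together, and we can account for it by including batch in the analysis. Any remaining extraction scatter widens the confidence intervals, so it is already reflected in our twenty per cent.

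We are therefore entitled to conclude that neither copper nor heat, at the levels and durations tested, changed the average concentration of either hormone in the ovary contents by much more than about a fifth. Taking tanks as the replicates, we have an informative negative result: a halving or doubling is clearly incompatible with the data, while a shift of ten per cent remains possible. Across these populations, mothers supplied their developing eggs with broadly similar thyroid hormone concentrations whether stressed or not.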